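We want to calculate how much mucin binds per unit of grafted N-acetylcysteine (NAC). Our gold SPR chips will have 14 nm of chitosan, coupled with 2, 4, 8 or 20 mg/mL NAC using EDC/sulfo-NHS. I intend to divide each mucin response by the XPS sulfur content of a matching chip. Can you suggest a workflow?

Secure the denominator first. Both 8 and 20 mg/mL thin these films. At 20, sulfur leaps and roughly half is attached to gold, probably where chitosan has come away. At 8, sulfur gives no warning.

Before adding mucin, exclude chips that measure thinner by ellipsometry than a buffer-only chip, display a 162 eV peak, or reveal distinctly more gold than low-NAC chips. For those left, divide by the free-thiol signal at 164–165 eV instead of total sulfur. Build your binding series around 2 and 4 mg/mL, coupled at pH 6.5.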